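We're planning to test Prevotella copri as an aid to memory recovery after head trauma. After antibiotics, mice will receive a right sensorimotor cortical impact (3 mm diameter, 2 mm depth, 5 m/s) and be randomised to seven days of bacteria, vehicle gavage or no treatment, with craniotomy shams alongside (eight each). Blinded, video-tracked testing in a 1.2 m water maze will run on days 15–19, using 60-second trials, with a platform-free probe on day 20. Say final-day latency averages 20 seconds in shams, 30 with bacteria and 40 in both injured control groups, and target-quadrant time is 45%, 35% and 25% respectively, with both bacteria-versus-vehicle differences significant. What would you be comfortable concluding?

Let's start with what separates the bacteria and vehicle groups. Both get antibiotics, injury and gavage, so those should cancel, and vehicle matching no treatment suggests that dosing itself does little.

Swimming ability might not cancel, because we've injured sensorimotor cortex and the bacteria could aid motor recovery. To cut latency from 40 to 30 seconds along the same route, mice would need to swim about a third faster. With latency alone, we'd take that seriously. But a faster mouse with no idea where the platform was still spends about 25% of the probe in the target quadrant. Our treated mice spend 35% there, which speed alone explains poorly.

Could they simply hug the wall less? That would shorten latency too, but it wouldn't favour one quadrant. We can check both possibilities in the existing tracks, using speed, path length and time near the wall.

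So we'd be comfortable concluding that P. copri improved spatial learning and memory performance after injury in these antibiotic-treated mice, closing about half the gap to shams on both measures. The recovery is partial, and the experiment doesn't tell us its mechanism or whether another bacterium would do as well.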